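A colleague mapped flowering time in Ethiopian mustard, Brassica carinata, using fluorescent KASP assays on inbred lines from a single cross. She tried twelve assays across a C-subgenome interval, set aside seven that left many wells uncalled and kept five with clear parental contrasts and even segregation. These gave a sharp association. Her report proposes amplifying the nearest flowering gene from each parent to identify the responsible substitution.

Review: KASP calls arise when allele-specific primers amplify a matching template, whichever chromosome supplies it. This species carries B and C subgenomes. If one parent has lost the C segment, an imperfectly specific assay may amplify B and form a clean second cluster in half the lines. A strictly C-specific assay leaves those same wells uncalled. The five retained assays therefore cannot establish that both parents carry the gene.

The priority is to reopen the seven rejected assays. Arrange all twelve by position and check whether adjacent failures involve one parent and an identical half of the lines. Working assays between them do not exclude loss. Classify lines by block presence and compare flowering dates. Sporadic failures would favour DNA problems or primer mismatches.

Alongside this, she should Sanger sequence a parental product amplified from both B and C, containing bases that tell them apart. Superimposed peaks at these bases support two homoeologues, and pure B sequence suggests that C is missing.

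If loss is indicated, about tenfold long-read coverage should clarify the structure. Reads should be aligned to a contiguous assembly, preferably from the unaffected parent, with secondary alignments removed. Depth relative to the chromosome average will approach zero for C, with B near two for replacement or one for deletion.

Reads crossing replacement boundaries can then be divided into 15-mers. Discarding those common to B and C exposes the changeover. Both junctions require PCR and sequence confirmation, and one can serve for routine typing after validation on known heterozygotes.

Her candidate list should then cover all removed, duplicated or interrupted genes, with sequence searches for homoeologues the annotation missed. Sequence and expression comparisons must separate the copies, because combined expression can climb despite a loss. Functional tests remain necessary.

This explanation is extrapolated from sparse, indirect array evidence. Should repeated assays call normally and both copies have normal depth, her original proposal stands.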